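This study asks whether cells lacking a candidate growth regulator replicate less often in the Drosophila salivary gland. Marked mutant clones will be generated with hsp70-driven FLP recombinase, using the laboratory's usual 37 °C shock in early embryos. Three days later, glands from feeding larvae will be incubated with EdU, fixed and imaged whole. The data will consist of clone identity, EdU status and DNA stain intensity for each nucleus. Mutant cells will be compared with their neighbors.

Induction will remain at 37 °C. Pulse temperature becomes a concern when hsp70-CycE is used to launch a synchronous S phase shortly before dissection. In that setting, 37 °C spreads out entry, probably through uneven recovery of transcription, and 30 minutes at 35 °C is preferred. Here the heat only triggers recombination, three days before labeling. The transcription block will have long since passed, and the S phases being counted are the cells' own.

Nuclei will be scored as EdU positive or negative with the clone marker channel hidden. For each larva, we will calculate the labeled fraction among mutant nuclei and among neighboring control nuclei. The primary test will be a mixed logistic regression of EdU status on genotype, with position along the gland as a covariate and larva as a random effect. We will report the odds ratio and its 95% confidence interval.

Integrated DNA stain intensity will be the secondary outcome. Neutral clones induced with the same shock will control for effects of recombination and the marker.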